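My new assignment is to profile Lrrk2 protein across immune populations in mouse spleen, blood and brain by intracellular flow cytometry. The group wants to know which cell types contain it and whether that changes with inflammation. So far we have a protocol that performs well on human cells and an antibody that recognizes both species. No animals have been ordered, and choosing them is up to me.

The natural first move is to stain wild types against knockouts and shop for another clone if they overlap. I could lose months that way. Mouse macrophages in culture have only around 20% of the human amount, so even a good antibody may have too little target to lift cells above background.

I need more protein per cell. I will order JAX 012466 BAC transgenics as my measurement group, since they overexpress normal mouse Lrrk2 under its own promoter and their macrophages reach about human levels. Knockouts go in every run, and a few nontransgenic littermates will show whether endogenous detection is possible.

Support for this design is limited, so I will pilot it on spleen, titrating Alexa Fluor 647-conjugated c41-2 on live CD45-positive, CD11b-positive cells. A shift in transgenics alone puts native protein below my detection limit. No shift in either group sends me back to the staining.

For each population and tissue, I will report transgenic minus knockout median fluorescence, labeled as overexpression. Any claim about native amounts will need immunoblots of sorted cells.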